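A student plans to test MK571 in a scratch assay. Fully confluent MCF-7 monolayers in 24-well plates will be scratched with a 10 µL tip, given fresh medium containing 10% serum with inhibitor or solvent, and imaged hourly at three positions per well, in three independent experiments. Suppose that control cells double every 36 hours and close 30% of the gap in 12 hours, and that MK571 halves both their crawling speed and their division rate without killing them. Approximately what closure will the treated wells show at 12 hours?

A scratch closes mainly because cells at its edges crawl into the gap, with division adding cells behind them. Slower division could in principle pass for slower migration, but 12 hours is only a third of a doubling time. Cell numbers would rise by at most about 26% in controls and 12% with MK571, and most new cells would arise within the crowded monolayer, away from the edge. Moreover, the drug halves both processes, so their combined contribution is roughly halved however closure is divided between them. The treated wells should therefore show **about 15% closure at 12 hours**, compared with 30% in controls, which fairly reflects the halved crawling speed.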